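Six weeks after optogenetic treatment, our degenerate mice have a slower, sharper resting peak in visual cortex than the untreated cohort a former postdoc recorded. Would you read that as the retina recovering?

No, not on that evidence. My first bet is a difference in anaesthesia between the cohorts, especially if you used urethane and the postdoc used ketamine/xylazine. Recovery should, if anything, weaken the pathological rhythm, and an opsin can restore light responses while leaving the circuit that oscillates untouched.

I would consider these explanations, in this order:

- The anaesthetic or brain state differed. In rd1 mice, urethane can turn the broad 10 to 15 Hz retinal rhythm typical of ketamine/xylazine into a sharp peak near 7 to 8 Hz, and cortex can inherit it. The effect is less certain in other lines. Depth and temperature also change the frequency and regularity of both retinal and cortical rhythms, and quiet awake mice have their own 3 to 6 Hz cortical rhythm. Check the postdoc's records for agent, dose and time since induction, or for locomotion if the mice were awake. If the agents differed, the old cohort cannot serve as your control.
- The animals differed. The retinal rhythm varies with strain and stage of degeneration, so match both line and age.
- The analysis differed. Longer windows can sharpen a peak, while averaging across animals broadens it. Run both sets of raw data through one script, compare individual spectra after removing the background slope, and check that the peak does not follow breathing or heartbeat.
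- The treatment changed the retina. Injection injury, inflammation or opsin activation by room light could all do that without improving vision.

The quickest test is to record three or four untreated, age-matched mice on your rig, interleaved with treated ones under the same anaesthetic and lighting. If they also show the slow, sharp peak, it is not a treatment effect. If you injected only one eye, compare the monocular regions of the two hemispheres, which you may be able to do with existing data.

If the difference survives, add a control-vector group and silence the eyes with intravitreal tetrodotoxin at the end of a terminal session. A peak that persists is not being driven by the retina.

To claim recovery, I would want light-evoked cortical responses that grow with intensity at the opsin's wavelength and exceed those of controls, ideally backed by behaviour and expression histology. Include wild-types so you know what a normal resting spectrum looks like on your rig.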